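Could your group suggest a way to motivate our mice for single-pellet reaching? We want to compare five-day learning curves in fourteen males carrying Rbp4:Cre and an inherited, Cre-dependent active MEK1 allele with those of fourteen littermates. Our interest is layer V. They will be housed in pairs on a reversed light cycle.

Before choosing, consider that one promoter determines where your allele comes on. A reputation earned in one tissue says little about the rest of the body. The fly "airway" label breathless, for instance, marks several other tissues that microscopists overlook and cell sorters collect. Your driver's overlooked tissue is liver, so a diet designed for healthy mice could cost you mutants.

Rbp4:Cre recombines there, and with active MEK1 the liver enlarges. Ordinary mild rationing can be fatal, though the link is unproven. After a week of sucrose pellets at home, habituate for two days and shape for two. Take everyone's chow away only 2-4 hours before the day's 5-minute session, then return it. If a mouse looks ill, stop fasting and call the veterinarian.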